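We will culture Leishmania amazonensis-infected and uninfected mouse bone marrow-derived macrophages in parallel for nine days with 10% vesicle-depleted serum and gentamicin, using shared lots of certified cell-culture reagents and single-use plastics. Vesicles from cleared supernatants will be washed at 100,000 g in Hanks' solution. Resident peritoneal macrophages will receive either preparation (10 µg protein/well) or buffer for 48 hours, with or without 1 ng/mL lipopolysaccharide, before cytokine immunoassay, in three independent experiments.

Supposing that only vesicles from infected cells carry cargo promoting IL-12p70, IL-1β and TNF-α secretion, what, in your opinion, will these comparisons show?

Your immunoassays will report secreted cytokine whatever provoked it, so the obvious alternative stimulus to consider is endotoxin. It can associate with vesicles, survive a 100,000 g wash and induce TNF-α at low concentrations. To mimic your proposed effect, however, it would have to be consistently more abundant in the infected preparations. You are using parallel cultures, shared certified reagents, single-use plastics and gentamicin, so any background should be low and similar in both. The parasite inoculum is the one unshared input, but Leishmania makes no lipopolysaccharide, and nothing here suggests that it is contaminated. If the active cargo were absent, the two preparations should give similar responses, even if trace endotoxin or residual serum material lifted both above buffer. Your uninfected vesicles therefore control for this well.

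A real effect could also be hidden if cytokines stay below detection or are already maximal. Resident peritoneal macrophages make little IL-12p70, and IL-1β release requires both precursor synthesis and processing, so vesicles alone may give low values for those two. Your lipopolysaccharide arm addresses this by supplying priming, and 1 ng/mL is a modest dose that should generally leave room for enhancement.

On your supposition, I expect vesicles from infected cells to give more IL-12p70, IL-1β and TNF-α than either uninfected-cell vesicles or buffer, with those two controls lying close together. Without lipopolysaccharide, the increase should be easiest to detect for TNF-α. With it, the baselines will rise, but the infected-cell vesicles should still come out highest, and the IL-1β and IL-12p70 differences will probably be clearer. You could reasonably read that pattern as infection-dependent stimulatory activity in the vesicle preparation, although it will not tell you whether the cargo comes from host or parasite.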